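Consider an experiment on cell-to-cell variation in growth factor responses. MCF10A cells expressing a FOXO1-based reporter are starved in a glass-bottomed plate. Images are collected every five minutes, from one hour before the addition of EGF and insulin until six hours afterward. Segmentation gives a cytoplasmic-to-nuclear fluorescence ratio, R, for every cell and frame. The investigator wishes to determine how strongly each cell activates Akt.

Leave the first hour after stimulation out of the score. Although Akt turns on within minutes, early reporter export probably also reflects other, unidentified kinases. The initial peak therefore tends to exaggerate Akt's contribution, even after baseline correction. With Akt fully blocked, R still climbs, then falls within roughly an hour and remains low, whereas uninhibited cells stay elevated.

Use this separation to set the window. Pretreat parallel wells with vehicle or one of two distinct Akt inhibitors, each at its lowest fully effective dose, and calculate

f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t),

where ΔR is the population median change from baseline. Scoring begins once f remains close to zero for both compounds. A typical score is a cell's median R over 90-360 minutes minus its prestimulation median. Inhibited cells should score near or below unstimulated controls.

End traces about 75 minutes before any mitotic drop. If values crowd at a ceiling, reduce the stimulus or record longer. The one-hour boundary must be redetermined for other reporters, cell lines or stimuli.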